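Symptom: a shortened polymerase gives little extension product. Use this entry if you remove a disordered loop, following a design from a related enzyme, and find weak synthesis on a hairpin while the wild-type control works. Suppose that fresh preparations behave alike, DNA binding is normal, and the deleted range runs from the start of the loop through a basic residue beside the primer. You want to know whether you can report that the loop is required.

The telling detail is the basic residue at the end of the deleted range. Your mutant has lost a likely primer contact together with the loop body, and either could explain the weak synthesis. In loop 2 of a fish Pol θ, one boundary arginine accounts for such a defect, and the body is dispensable for hairpin extension. Your enzyme may or may not behave that way. Normal binding does not decide the matter, and neither does assaying this mutant on other DNA.

Confirm the endpoints against a substrate-bound structure, or check edge conservation in an alignment. Then purify two further constructs, one restoring only the suspect residue and one deleting only the interior. Titrate both, with the original deletion, against wild type on your hairpin.

If the single residue restores activity, report a boundary defect. If recovery is partial, allow that both parts may contribute. If nothing recovers, check folding and shorten the interior deletion. Report the body as required only when hinge-sparing deletions and point mutations inside it both impair a folded enzyme.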